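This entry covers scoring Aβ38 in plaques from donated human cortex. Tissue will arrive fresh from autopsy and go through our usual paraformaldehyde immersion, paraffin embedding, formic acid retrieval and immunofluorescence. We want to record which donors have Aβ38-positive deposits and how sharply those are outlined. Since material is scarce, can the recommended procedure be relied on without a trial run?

Scores come from antibody binding in fixed tissue. In NL-G-F mice, paraformaldehyde reliably gives Aβ38 halos and Bouin's compact plaques; which is native is unknown. Human tissue needs a trial.

1. Fix adjacent pieces in paraformaldehyde and Bouin's (its picric acid is explosive dry), because one fixative cannot reveal a difference.
2. Process, stain and image both identically, isolating fixation.
3. Compare Aβ38, since Aβ42 hides the difference in mice.

You can rely on this comparison's logic, but not on Bouin's improving human staining. If pairs agree across donors, keep paraformaldehyde. Otherwise, report fixative dependence and compare donors within one fixative.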